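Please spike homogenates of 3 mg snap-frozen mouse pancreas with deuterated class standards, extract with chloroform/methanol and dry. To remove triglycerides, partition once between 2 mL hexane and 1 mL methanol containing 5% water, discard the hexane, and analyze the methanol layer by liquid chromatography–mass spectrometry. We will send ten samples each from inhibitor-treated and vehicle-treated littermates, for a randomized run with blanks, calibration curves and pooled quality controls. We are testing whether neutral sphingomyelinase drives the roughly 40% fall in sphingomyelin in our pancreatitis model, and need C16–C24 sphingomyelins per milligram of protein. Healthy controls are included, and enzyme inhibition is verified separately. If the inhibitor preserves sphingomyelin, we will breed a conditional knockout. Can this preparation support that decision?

I need a real preservation of sphingomyelin to show up as treated samples moving back toward healthy values, and I need the preparation not to produce that pattern by itself.

The discarded hexane is my first concern. Sphingomyelin has long chains, but its zwitterionic phosphocholine head, hydroxyl and amide strongly favor wet methanol over hexane. The 5% water keeps the phases separate, and triglycerides go into the upper layer. Neutral lipids such as ceramide could be partly lost, but they aren't the requested readout.

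Could C24 species escape more than the deuterated standard does? Somewhat, perhaps. Even with a pessimistic tenfold preference for methanol, the two volumes of hexane would take about 17%. The standard, added before extraction, corrects the shared part of that loss, and any remaining chain-length bias cancels when I compare the same species between groups.

That cancellation would fail if fat content changed the partition between groups. But even if the whole 3 mg were triglyceride, it would make only about 0.15% of the hexane phase. That is too little to alter the solvent enough to mimic or hide a 40% fall.

Inflamed tissue could also suppress ionization differently, but the class standard, triglyceride removal and chromatography limit that, while randomization and pooled controls cover drift. Edema would distort a wet-weight denominator, which normalizing to protein avoids. Sphingomyelin is abundant enough that 3 mg should give ample signal, and the healthy controls show both the deficit and the extent of any rescue.

The inhibitor might preserve sphingomyelin indirectly, by lessening injury or hitting another target. No extraction could settle that, and it is what the knockout would go on to test.

I expect this preparation to support the breeding decision, and I would run it as written.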